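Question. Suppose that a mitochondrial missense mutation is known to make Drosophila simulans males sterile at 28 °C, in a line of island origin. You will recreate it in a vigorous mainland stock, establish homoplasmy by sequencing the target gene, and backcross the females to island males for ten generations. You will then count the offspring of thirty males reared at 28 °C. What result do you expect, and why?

Model answer. The plan copies one change into a new genome, while taking its prediction from the old one. A published phenotype belongs to the mutation together with everything inherited beside it. If it needs a companion variant that does nothing alone, a perfectly healthy recipient can lack that companion, and a correct copy can have no effect.

Here the backcrosses restore the island nucleus, but fathers contribute no mtDNA, so the rest of that molecule remains mainland. The males might therefore be fertile, and the mutation wrongly cleared of causing sterility. For this allele that is only a possibility, and no firm prediction is justified yet.

The precedent is in D. melanogaster. There, CoI T300I kills adults within five days at 29 °C when another mitochondrial protein, CoIII, has leucine at position 109. With the proline that most stocks carry, the mutants are essentially normal.

I would first compare the whole mitochondrial coding regions of the island and mainland lines. If they match, I would expect sterility. If they differ, I would make the mutation in the island line's unmutated maternal lineage, or its closest match, pass that mtDNA through females in every cross, and test a few males against donor controls before the full count.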